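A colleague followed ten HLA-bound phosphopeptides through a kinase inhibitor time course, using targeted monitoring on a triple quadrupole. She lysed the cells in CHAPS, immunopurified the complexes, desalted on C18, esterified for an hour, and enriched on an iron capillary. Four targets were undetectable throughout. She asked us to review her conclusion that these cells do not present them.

Blank traces can arise during preparation, because C18 lets hydrophilic peptides escape and concentrates detergents that dampen ionization. Targeted detection cures neither problem.

She should repeat with a hydrophilic interaction (HILIC) tip, loading in 90% acetonitrile with 20 mM ammonium formate (pH 3) and releasing with 50% acetonitrile/0.2% acetic acid. Nuclease plus magnesium at lysis prevents DNA blockages, and two 15-minute esterifications produce fewer side products. Because evidence for the switch is slim, she should follow spiked standards through both cleanups before claiming absence.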